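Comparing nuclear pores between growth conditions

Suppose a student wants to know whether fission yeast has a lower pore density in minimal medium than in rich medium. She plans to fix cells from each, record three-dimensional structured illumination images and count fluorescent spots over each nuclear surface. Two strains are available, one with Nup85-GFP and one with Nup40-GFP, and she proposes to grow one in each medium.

Her design cannot separate medium from marker. Strains bearing different tagged nucleoporins return reproducibly different counts even under identical conditions. The difference might lie in detection or in the pores themselves, and its origin has not been settled.

The remedy begins with using one nucleoporin and one fluorophore in both media. Every experiment includes a rich-medium control, with cells compared at the same cell cycle stage and spots detected with the same settings. Each count is divided by nuclear surface area and then by the mean density of that control. These ratios are a practical way to present replicates, though they are not known to outperform raw densities.

Even a matched comparison misses pores, by roughly 10–30% at typical densities according to simulations, and by more as density rises. She should thus also measure total nuclear fluorescence per surface area in the unreconstructed images. Fewer spots with undiminished fluorescence do not establish fewer pores.

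She should grow the Nup40-GFP strain in both media, and reserve Nup85-GFP for repeating an important result against a control of its own.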